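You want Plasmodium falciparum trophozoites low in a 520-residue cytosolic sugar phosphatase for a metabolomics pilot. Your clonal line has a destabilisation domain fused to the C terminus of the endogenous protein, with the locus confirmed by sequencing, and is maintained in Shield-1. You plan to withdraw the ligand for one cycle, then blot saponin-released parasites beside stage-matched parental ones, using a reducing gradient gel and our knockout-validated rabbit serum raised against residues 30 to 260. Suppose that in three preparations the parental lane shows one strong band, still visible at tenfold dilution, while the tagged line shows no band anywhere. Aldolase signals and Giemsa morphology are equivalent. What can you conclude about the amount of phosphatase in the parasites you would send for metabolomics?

Start with the parental lane. The serum gives one strong band, knockout validation ties that band to the phosphatase, and it survives tenfold dilution. An equally loaded blank lane therefore suggests less than about a tenth as much protein, provided the tagged form is equally detectable.

A band requires antibody to find residues 30 to 260 on the membrane. Could the fusion prevent that? The tag sits some 260 residues beyond that region, the protein is denatured, and a polyclonal serum generally recognises several sites, so masking is implausible. The tag should shift the band upwards, but a gradient gel accommodates that, and you see nothing anywhere. Clipping off the tag would likewise leave a detectable protein.

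Could the enzyme have escaped during preparation? Saponin largely spares the parasite's plasma membrane, and serious leakage should also have removed cytosolic aldolase. Equal aldolase argues against underloading too, while stage matching and normal morphology make younger or dying parasites poor explanations. A local transfer failure would hardly strike the same sample three times.

There is no lane showing the tagged line maintained in Shield-1, and that limits what you can say about cause. The fusion might be scarce even with ligand present. However, your pilot needs parasites low in phosphatase, and they would be low whether withdrawal or tagging itself was responsible. Nor does a blank lane mean zero, since a little undetected enzyme could still turn over substrate.

I would conclude that these trophozoites contain less than roughly ten percent of the parental amount, and send them for metabolomics, harvested at the same stage and withdrawal time as the blotted samples. I am confident that the depletion is substantial, and somewhat less sure of the exact limit, because it rests on a single dilution. Describe them as strongly depleted relative to parental parasites, without claiming complete absence or demonstrated control by the ligand.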